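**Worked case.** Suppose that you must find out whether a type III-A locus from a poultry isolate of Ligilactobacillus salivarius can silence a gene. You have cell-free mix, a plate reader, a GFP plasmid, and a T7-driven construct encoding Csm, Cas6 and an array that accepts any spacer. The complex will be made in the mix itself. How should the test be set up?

When one reaction makes both an inhibitor and its target, someone must choose which comes first. That choice is part of the measurement, and an unsuitable order can conceal real activity.

Intuition favours letting the complex assemble first, which does improve repression by Cascade. With L. salivarius Csm, however, a three-hour lead can remove all evident repression, so the locus would seem defective. This behaviour is unexplained.

Therefore add everything together: 1 nM Csm construct, 0.5 nM reporter, 0.2 nM T7 polymerase plasmid and 0.5 mM IPTG. Read immediately and for 16 hours at 29°C, with nontargeting and template-strand guides as controls. Because limited evidence suggests that an active complex can fail at late sites, choose several targets early in the transcript, none with a flank complementary to the crRNA tag.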